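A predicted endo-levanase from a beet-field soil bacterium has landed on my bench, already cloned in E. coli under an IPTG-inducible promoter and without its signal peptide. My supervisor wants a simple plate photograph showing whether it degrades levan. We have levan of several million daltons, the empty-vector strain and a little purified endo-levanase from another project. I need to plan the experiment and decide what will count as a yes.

The decision that matters most is what I score. It would be natural to look only for a clear halo, but partial digestion can make levan agar cloudier. A strongly active clone may show nothing except a broad turbid zone, while concentrated enzyme may clear the middle and leave a cloudy ring. Both will count as candidate positives.

I will dialyse the levan so that small sugars cannot confuse the analysis, then pour LB agar with 5 g/L levan and 0.5 mM IPTG. On it go 5 µL of each overnight culture and about 20 µg of purified enzyme in 5 µL. After a night at room temperature, I will photograph the unstained plate and note turbid and clear areas separately.

To learn what those areas contain, I will cut small plugs beneath the growth, within each zone, at its border and far away, with matching plugs from the empty vector. I will melt them at 100°C and apply 0.5 µL of each to a silica thin-layer plate, next to levan, fructose, sucrose, 1-kestose and nystose.

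Working in the fume hood, I will develop it twice in chloroform, methanol and water at 90:65:15 by volume. Then I will dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid and heat it at 120°C for 10 minutes.

Undigested levan will not move. My yes is a ladder of oligosaccharides that the distant and empty-vector plugs lack. Fructose alone would suggest exo-cleavage, although lengthy endo-digestion also builds up fructose and disaccharide, so I would settle that with a liquid time course. Any comparison of activity will use initial reducing-sugar release.

The basis for expecting turbidity is slim, and my enzyme and levan may behave differently. This first plate is therefore a pilot. Fragment aggregation might explain the haze, but that is untested and stays out of my caption.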